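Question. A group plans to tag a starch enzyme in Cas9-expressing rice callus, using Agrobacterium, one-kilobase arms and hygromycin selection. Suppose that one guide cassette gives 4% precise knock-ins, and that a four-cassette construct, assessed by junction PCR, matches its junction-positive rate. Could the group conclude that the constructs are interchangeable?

Model answer. An effective step is being intensified, and final yield can drop when that goes too far. In microbes converting acid to alcohol, a faster first enzyme can give less product in a fermenter, possibly because a harmful intermediate builds up, although flask tests look alike.

Junction PCR could be as uninformative as those flasks. At an efficient Arabidopsis locus, extra cassettes can reduce precise insertions severalfold without changing cutting or junction rates. The group might therefore overestimate its usable lines.

Results differ between laboratories, and in rice this is only a suspicion. To settle it, transform both constructs together, amplify from outside both arms, and compare counts of correct full-length alleles by Fisher's exact test. Meanwhile, make the lines with one cassette.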